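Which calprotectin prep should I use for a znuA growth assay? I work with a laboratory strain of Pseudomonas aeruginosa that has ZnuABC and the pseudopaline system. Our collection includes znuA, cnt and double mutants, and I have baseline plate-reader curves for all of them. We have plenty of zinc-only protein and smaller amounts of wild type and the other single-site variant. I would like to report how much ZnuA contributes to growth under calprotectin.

Use the wild type, even if you can afford only one series. That choice matters more than anything else below.

Native calprotectin has a zinc site and a second site that binds zinc, manganese and ferrous iron. Losing the second site leaves metals free that appear to hinder zinc uptake through a broad-spectrum metallophore. A direct-importer mutant can therefore struggle with zinc-only protein while keeping pace with its parent under wild-type protein.

1. Fix the background metals. A starting medium used for staphylococci is 38% tryptic soy broth in buffer, with about 2 mM calcium and 1 µM each of added manganese and zinc. Confirm that it suits your strain. Avoid adding excess manganese to make the assay zinc-specific, since that could recreate the problem.
2. Choose wild-type doses that range from leaving the parent unaffected to inhibiting it strongly. Include blanks and protein-free controls.
3. Subtract blanks and calculate R = (OD with protein)/(OD without) for each strain. Report 1 − R(mutant)/R(parent) at each dose, and never pool different proteins.
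4. If supplies allow, compare the two single-site variants at equal concentration, which matches their nominal zinc capacity. A defect confined to the zinc-only variant points toward the freed metals.
5. If the znuA mutant shows no defect, examine your cnt and double mutants. A double mutant that grows worse than either single mutant indicates overlapping functions.
6. To probe interference, titrate manganese and iron separately at fixed zinc and protein, and look for a widening defect. Include the same additions without protein, because these metals may harm zinc-starved cells in other ways.

The evidence comes from Staphylococcus aureus and is thin. Interference is inferred, and the responsible metal is unknown. Pseudopaline may behave differently, which steps 4 and 6 will help you judge. Your zinc-only stock remains useful for asking whether ZnuA matters when other metals stay available.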